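To learn how a bacterium makes its brown pigment, microbiologists search the culture for a precursor. For the pigment pyomelanin, that compound can peak at the first hint of colour and nearly vanish as browning continues, probably through oxidation. Analysing a satisfyingly dark flask can therefore point to the wrong pathway.

Mouse geneticists meet similar trouble after deleting a gene that sperm precursors need. Cells lose the protein within days and then die, leaving mostly those that escaped deletion. A late sample makes the deletion look inefficient. In both cases, the best evidence disappears during the wait.

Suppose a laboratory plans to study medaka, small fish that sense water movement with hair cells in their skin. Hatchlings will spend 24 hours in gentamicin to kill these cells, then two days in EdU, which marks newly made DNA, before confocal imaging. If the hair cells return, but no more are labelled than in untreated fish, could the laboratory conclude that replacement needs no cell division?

A full day separates the start of the injury from the start of the record, and any brief event in such a gap can go unseen. The restored hair cells are like the pigment, a durable product, while DNA copying is the fleeting step behind it. As with the mice, late evidence would understate what happened, although here no informative cells need have died. They may simply be unmarked, so it is the label that should come earlier.

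The conclusion would be premature. In zebrafish, limited evidence indicates that EdU started after a day of gentamicin can miss the regenerative increase entirely, probably because precursors have already copied their DNA. For medaka this remains a suspicion, to be tested by labelling during exposure, afterwards and across both, each with undamaged controls. Begin from the zebrafish recipe: 500 µM EdU together with 200 µM gentamicin for 24 hours, followed by 48 hours in plain medium.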